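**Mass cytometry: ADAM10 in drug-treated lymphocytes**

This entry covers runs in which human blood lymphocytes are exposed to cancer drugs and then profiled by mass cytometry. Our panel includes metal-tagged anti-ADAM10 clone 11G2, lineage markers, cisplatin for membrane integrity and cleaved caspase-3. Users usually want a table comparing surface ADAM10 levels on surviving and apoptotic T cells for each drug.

1. Add an antibody against another extracellular ADAM10 epitope. Apoptosis can nearly abolish 11G2 binding while shedding increases, probably because exposed phosphatidylserine brings its epitope against the membrane.
2. Validate the addition against knockout cells and surface biotinylation of sorted live and apoptotic cells, because it could also be masked.
3. Stain cold before fixation and exclude cisplatin-high events, so that signals represent intact surfaces.
4. Compare each antibody's background-subtracted apoptotic-to-live ratio. A far lower 11G2 ratio suggests masking, whereas similar declines suggest loss.
5. Mark abundance "undetermined" in 11G2-only runs, since they measure epitope accessibility.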